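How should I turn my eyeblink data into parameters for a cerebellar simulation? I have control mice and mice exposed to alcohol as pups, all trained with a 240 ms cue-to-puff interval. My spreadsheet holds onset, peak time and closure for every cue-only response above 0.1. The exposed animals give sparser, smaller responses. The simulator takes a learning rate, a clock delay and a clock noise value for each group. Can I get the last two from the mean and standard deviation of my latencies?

Doing that risks counting poor learning three times. Your 0.1 criterion also catches tiny movements with no relation to the cue, and these weigh more heavily in the exposed group. They would enter your simulation as clock delay and clock noise.

Before exporting anything, make a scatterplot of closure versus latency per group and look for shallow events at all times. Then estimate the delay from the exposure coefficient here, treating onset and peak separately:

`latency ~ exposure + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Amplitude means each trial's closure, with no centering within animals or groups. It lets you compare blinks of like size, provided both groups have enough of them. Otherwise your data cannot pin down the delay.

Noise needs another step, because that covariate won't remove the added spread. Hide the group labels, pick a cutoff above the shallow events, and calculate SD/mean per mouse from what remains. Check the delay on that subset too.

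Run the simulator with both adjusted and unadjusted values. Alcohol might affect size and timing through one mechanism, which adjustment would partly hide. If a faulty clock is needed only with the unadjusted values, weak learning remains a plausible explanation.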